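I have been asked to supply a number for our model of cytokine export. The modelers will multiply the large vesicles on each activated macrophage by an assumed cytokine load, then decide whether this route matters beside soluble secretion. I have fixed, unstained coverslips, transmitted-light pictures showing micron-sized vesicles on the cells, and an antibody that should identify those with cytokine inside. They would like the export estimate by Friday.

I must keep permeabilization extremely mild: 0.0015% SDS and 0.0006% Triton X-100 in PBS, 8 minutes at room temperature, then a single gentle wash. Just 0.01% SDS with 0.004% Triton can dislodge the vesicles, so our everyday buffer could make this route look negligible. Even careful staining may cost me half of them, which would halve the calculated export. I'll therefore give the modelers a lower bound. That loss is only a rough guide from one cell line, so I'll also divide transmitted-light counts after staining by those in my existing pictures.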